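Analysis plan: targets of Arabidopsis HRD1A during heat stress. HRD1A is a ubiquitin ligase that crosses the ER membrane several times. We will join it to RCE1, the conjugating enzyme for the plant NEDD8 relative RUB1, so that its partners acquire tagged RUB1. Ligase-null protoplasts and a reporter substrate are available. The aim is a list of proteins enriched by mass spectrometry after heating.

A protein enters this list through labeling only when the fusion is charged by its E1, binds the protein and reaches one of its lysines. A fusion that lacks just the RING and retains the membrane spans can accumulate yet transfer almost nothing, while a short cytosolic piece can label even membrane-anchored targets. Construct selection will therefore precede the heat experiment.

We will compare three RING-free fusions: the smallest cytosolic region likely to bind substrates or ubiquitin chains, that region extended through its neighbor, and the complete RING deletion. Unfused HRD1A will set the baseline. After confirming expression, we will require both increased total RUB1 conjugates and modification of the reporter. ER localization will not qualify a construct.

Up to two passing fusions will proceed to purification and mass spectrometry, alongside unfused RCE1 and a binding-defective fragment. Candidates will be validated with intact HRD1A.

The case for short fragments rests on one mammalian ligase, so our pilot will decide whether it holds in plants. Soluble fusions may miss targets recognized within the bilayer.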